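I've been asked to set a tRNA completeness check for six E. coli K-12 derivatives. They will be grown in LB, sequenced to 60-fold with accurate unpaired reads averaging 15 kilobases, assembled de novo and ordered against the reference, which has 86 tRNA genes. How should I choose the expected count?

I'd be treating what a process returns as everything that went in, which fails if it consistently drops particular sequences. One microRNA counting panel, for unknown reasons, can miss miR-124 even in neurons dominated by it.

For assembly to drop tRNAs that way, it needs repeats longer than the reads. With unpaired 400-base reads, whole tandem arrays and most rRNA-operon tRNAs vanish, leaving K-12 about 46 genes regardless of extra depth.

My reads, however, average 15 kilobases. An rRNA operon is only five or six, and the arrays are shorter still, so reads will cross them with unique sequence on both sides. I can use the reference as my target in the ordinary way. I'll run the same predictor on reference and assemblies, expect about 86, and follow up any clear shortfall.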